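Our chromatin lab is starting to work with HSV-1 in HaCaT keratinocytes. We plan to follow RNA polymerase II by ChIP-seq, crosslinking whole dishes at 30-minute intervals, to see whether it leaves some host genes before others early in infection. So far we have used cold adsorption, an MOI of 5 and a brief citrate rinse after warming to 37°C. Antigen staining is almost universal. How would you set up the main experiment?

I would first change the temperature, taking cold-bound dishes straight to 39°C and holding it until crosslinking. Your rinse limits entry, but much of the spread in viral expression appears to originate later, within nuclei, so each chromatin preparation pools different stages. The warmer shift reduces that spread. An MOI around 20 also trims the lag from first to median onset, despite your already complete staining. Heat redistributes polymerase, so pair every harvest with a heated mock. This advice derives largely from Vero reporter imaging, so verify tighter native gene onset in keratinocytes.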